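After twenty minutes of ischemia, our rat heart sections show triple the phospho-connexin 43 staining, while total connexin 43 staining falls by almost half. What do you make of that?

My first suspicion is that ischemia has changed how well your antibodies recognize connexin 43, so I wouldn't yet interpret this as more phosphorylation on less protein. Its half-life in heart is roughly one to two hours, making a loss of almost half in twenty minutes surprisingly fast. Dephosphorylation and movement from intercalated discs to lateral membranes, however, are well established by then.

Start by checking both epitopes. Many total antibodies bind the C-terminal tail, where phosphorylation and binding partners can alter recognition. The phospho increase may well be real if you are detecting S368 or S373, which can rise in ischemia, whereas S325/328/330 and S365 should fall. A rise at those latter sites would make me suspect cross-reactivity.

Redistribution is the other strong candidate. Connexin leaving bright discs can drop below your threshold and appear lost. Reanalyze unsaturated images for background-subtracted integrated intensity across whole myocytes, then measure disc and lateral signal separately, using N-cadherin to define the discs. Some true degradation is possible, but I'd expect it to contribute less.

The quickest way to separate these is a western of control and ischemic tissue, lysed directly in SDS with phosphatase inhibitors so you retain the Triton-insoluble junctional pool. Probe with your current antibodies and an N-terminal total antibody, summing all connexin bands against a total protein stain. Expect a shift toward faster-migrating forms with ischemia. Unchanged totals point to masking or redistribution in the sections, a fall with only your current antibody points to epitope sensitivity, and a fall with both supports real loss. Lambda phosphatase on adjacent sections is also useful, as it should abolish the phospho staining and may restore the total.

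Until then, report the two signals separately, because dividing them gives a nearly sixfold increase that rests on a doubtful denominator. Next time, freeze or fix control hearts immediately, since even a few minutes after excision starts the same ischemic changes.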